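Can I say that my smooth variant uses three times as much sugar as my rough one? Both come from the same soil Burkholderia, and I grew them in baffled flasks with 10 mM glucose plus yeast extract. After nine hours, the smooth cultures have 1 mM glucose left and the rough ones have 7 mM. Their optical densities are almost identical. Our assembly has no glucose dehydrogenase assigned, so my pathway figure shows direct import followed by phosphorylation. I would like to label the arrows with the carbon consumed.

Equal growth despite a threefold gap in glucose loss suggests that gluconate is accumulating outside the cells. Even without an annotated dehydrogenase, Burkholderia variants can leave anywhere from about a third to nearly all of their glucose in that form and use it later. Assay both compounds in fresh medium and across your time course, checking for 2-ketogluconate as well. With S as their total in mM, carbon consumed is 6 × [S(0) − S(t)] mmol/L. Until then, report only glucose disappearance, because your ranking could be wrong.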